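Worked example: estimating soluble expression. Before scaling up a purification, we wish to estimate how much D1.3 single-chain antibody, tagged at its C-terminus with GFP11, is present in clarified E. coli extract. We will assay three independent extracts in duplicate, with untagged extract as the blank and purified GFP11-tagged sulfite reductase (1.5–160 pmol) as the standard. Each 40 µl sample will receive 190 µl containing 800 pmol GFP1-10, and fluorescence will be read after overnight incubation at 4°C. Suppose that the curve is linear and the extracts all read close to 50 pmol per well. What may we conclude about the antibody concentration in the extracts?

We may conclude that the extracts contain about 1.25 µM soluble, tagged antibody. Each well received 40 µl of extract, and 50 pmol divided by 40 µl is 1.25 pmol/µl. Taking roughly 29 kDa for the tagged single-chain antibody, this is about 36 µg/ml, or 3.6 mg per 100 ml of comparable extract. We divide by the sample volume, rather than the 230 µl assay volume, because the curve gives the amount per well.

The reading lies comfortably within the linear range of the standards. The 800 pmol of GFP1-10 is a 16-fold excess over the sample and a fivefold excess over the highest standard, so reagent is not limiting. The untagged extract corrects for background fluorescence, and agreement among three independent extracts shows that expression is reproducible.

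Is it fair to calibrate an antibody against sulfite reductase? Each tagged chain carries one GFP11 and yields the same fluorophore, so the carrier matters mainly if it changes how readily the tag complements. A short tag on the exposed C-terminus of a single-chain antibody should be accessible, and overnight incubation with excess reagent largely evens out modest differences in rate. Any remaining difference should be too small to affect a decision about scale.

We can therefore plan the purification on roughly 36 mg of soluble antibody per litre of clarified extract, before purification losses.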